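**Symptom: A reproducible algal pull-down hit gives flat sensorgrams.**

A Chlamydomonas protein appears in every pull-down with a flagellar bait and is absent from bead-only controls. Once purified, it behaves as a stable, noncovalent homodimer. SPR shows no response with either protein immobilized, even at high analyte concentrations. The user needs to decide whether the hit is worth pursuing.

Split the dimer on the chip and retest before abandoning the hit. Bait that recognizes the contact between subunits can find monomers in lysate, but swapping orientations never uncovers that contact.

Treat a lightly amine-coupled, low-density candidate surface with 10 mM glycine for 30–60 seconds, using the gentlest effective pH from 3 down to 2. Restore running buffer, verify that half the immobilized response remains, and reinject bait.

Pursue concentration-dependent binding if unrelated analytes and an unrelated acid-treated surface stay blank. Accept a negative only after the signal has halved.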